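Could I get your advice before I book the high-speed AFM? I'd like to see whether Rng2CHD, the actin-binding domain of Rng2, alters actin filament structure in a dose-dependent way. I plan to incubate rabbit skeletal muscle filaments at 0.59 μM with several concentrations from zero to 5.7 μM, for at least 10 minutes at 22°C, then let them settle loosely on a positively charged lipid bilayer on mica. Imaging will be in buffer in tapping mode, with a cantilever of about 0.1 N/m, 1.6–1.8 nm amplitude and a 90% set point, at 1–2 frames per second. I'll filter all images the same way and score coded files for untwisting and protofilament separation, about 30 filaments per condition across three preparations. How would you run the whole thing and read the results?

The thing I'd weigh first is whether the probe or surface could separate the protofilaments. This method relies on a specimen that adheres weakly and withstands light tapping, and rabbit actin on a cationic bilayer is among its best-established subjects. Your settings imply forces of roughly tens of piconewtons, applied very briefly, which bare filaments normally tolerate. Tip damage usually appears as cuts and gaps that accumulate with scanning, and loose adhesion gives the bilayer little purchase to unwind a helix.

Rng2CHD could make filaments more fragile, which your zero-protein control wouldn't capture. But to create the result, tapping would have to open long stretches on the very first pass while leaving both strands continuous. That is unlikely, and comparing first with later frames will reveal any progressive damage.

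Bound protein could also obscure the crossovers, resembling untwisting. That matters mainly at heavy decoration, and it wouldn't readily produce two thin strands that rejoin a single filament.

I'd go ahead and book it. Polymerise the actin without phalloidin, match the buffer across doses, and try 0, 0.25, 0.85, 2.5 and 5.7 μM. Keep each concentration in the imaging chamber so the protein doesn't dissociate. Hold bilayer composition and settling time constant, vary the dose order, and image bare actin with each tip. Score the first clear frame of fresh fields, keeping short movies as well.

Bare filaments should show crossovers about every 36–37 nm. Measure that spacing and the height, since twist could tighten as well as loosen. Score untwisting as lengthened or lost crossovers, and separation as two lower strands continuous with one parent filament, both per micrometre examined. If these increase with dose across preparations and are present from the first frame, conclude that Rng2CHD alters filament structure dose-dependently under these conditions.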